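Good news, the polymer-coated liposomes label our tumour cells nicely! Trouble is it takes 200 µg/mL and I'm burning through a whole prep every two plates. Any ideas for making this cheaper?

The cheapest fix is probably more dye per liposome and less liquid per well. Assuming these are just fluorescent labels, I'd try the following in order.

1. Shrink the volume. Stain detached cells in 50 µL, or use 40 to 50 µL per well in a 96-well plate for short incubations. Labelling in bulk before plating also saves a lot.

2. Titrate down. Run twofold dilutions from 200 to about 6 µg/mL at one and four hours, and keep the lowest dose that clearly separates from unstained cells. Longer incubation often compensates for a lower dose. Include uncoated liposomes at matched fluorescence, since some coatings help binding while others, such as densely end-grafted polyglutamate, can shield the surface. If uncoated ones label better, use those or, for polyglutamate, try adsorbing it over poly-L-arginine instead.

3. Make them brighter. If you're at 0.1 to 0.2 mol% dye, try 0.5 to 1%, beyond which self-quenching can cancel the gain. A far-red dye such as DiD also reduces background.

4. Remove free polymer. It can compete for binding, so compare an aliquot purified by size exclusion or ultrafiltration at matched fluorescence.

5. Try an hour or two in low serum, since proteins can mask the coating. Include your control cells, as nonspecific uptake may rise too.

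Also measure fluorescence recovery through the prep, because you may be losing much of it on filters. If you only need labelled cells and targeting doesn't matter, a CellTrace or plain membrane dye will be far cheaper.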